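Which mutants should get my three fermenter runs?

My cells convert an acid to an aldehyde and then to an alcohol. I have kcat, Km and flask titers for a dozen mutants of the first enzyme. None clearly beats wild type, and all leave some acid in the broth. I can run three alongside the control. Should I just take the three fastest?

Best answer: Include a slow one. At fermenter flux, a fast enzyme can make aldehyde faster than cells clear it. The excess harms them or is oxidized back, so leftover acid can also mean too much activity. Flasks may hide this.

Keep mutants with normal growth and roughly wild-type titer, ignoring residual acid. Rank them by v = kcat × S/(Km + S) at plausible substrate concentrations S. Run the best producer, the slowest survivor and one filling the widest activity gap. Evidence that slow variants win is thin, so replicate any winner and test it in fed-batch.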